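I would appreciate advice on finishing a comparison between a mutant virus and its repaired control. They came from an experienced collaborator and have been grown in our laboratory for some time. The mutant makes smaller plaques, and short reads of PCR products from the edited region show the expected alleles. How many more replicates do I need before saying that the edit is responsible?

No number of replicates can establish that, because each reuses the same genomes. Despite correct alleles, a supposed pair can carry a dozen or more unrelated protein changes, whoever supplied it. Spend the effort on whole-genome sequencing of the two stocks you plated. Using a common reference, identify every variant and ask which are unshared, since those could explain the plaques. Credit the edit if it is the only difference. If it is not, derive a fresh pair from a single clone and sequence that too, since new constructs also acquire mutations. Then measure the plaques again.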